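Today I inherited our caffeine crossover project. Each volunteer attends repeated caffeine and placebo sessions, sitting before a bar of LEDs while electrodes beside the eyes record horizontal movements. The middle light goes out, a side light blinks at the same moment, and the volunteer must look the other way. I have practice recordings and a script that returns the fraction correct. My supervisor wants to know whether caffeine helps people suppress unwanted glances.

Caffeine could change when people move or how often they forget the rule. Either would shift the fraction correct without changing the blink's pull, and using people as their own controls does not fix that.

I need to compare accuracy at equal processing times. I will make the middle light's offset mean "go," delay the 100 ms blink randomly by 0–350 ms, and require movement within 450 ms of offset. The script must retain guesses. I also need synchronized LED and electrode timestamps, with filtering that does not shift saccade onsets.

With several thousand trials per person and treatment, I can plot accuracy against saccade onset minus blink onset in sliding 40 ms bins. My main paired comparison will be the time at which the fitted curve climbs to 75%. The dip below 50% will describe capture, and only errors on each treatment's plateau will count as lapses.

Not every laboratory finds the same pattern. I will first check that our rig yields a chance baseline, a dip around 100 ms and a plateau.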